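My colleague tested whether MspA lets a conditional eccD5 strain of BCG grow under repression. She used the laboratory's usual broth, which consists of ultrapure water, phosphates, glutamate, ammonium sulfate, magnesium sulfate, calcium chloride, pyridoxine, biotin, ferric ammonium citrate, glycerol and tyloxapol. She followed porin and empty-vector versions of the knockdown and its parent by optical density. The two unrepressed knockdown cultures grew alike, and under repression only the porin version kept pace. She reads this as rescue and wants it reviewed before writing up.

Her reading of the curves is sound, and she can keep her medium. Rescue gets underestimated when a porin-expressing ESX-5 knockdown meets the copper or zinc in standard 7H9. Either can suffice, even without repression, while wild type carrying the porin looks normal. That behaviour is known from one M. tuberculosis strain and is plausible in BCG. Her broth, however, includes neither metal, and iron at the 7H9 level is not implicated. The matching unrepressed curves agree with this. The review can therefore proceed through the ordinary checks.

First, confirm from her records that the repressed cultures were depleted before measurement began. Three days with 100 ng/mL anhydrotetracycline is suitable, followed by washing all cultures, inoculating at OD600 0.01 and replenishing the drug weekly.

Second, check that the porin and vector cultures received the same antibiotics, so that selection cannot explain a difference between them.

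Third, plot the replicates against controls grown in this same broth. The repressed porin strain should follow the unrepressed controls from the start, and the repressed vector strain should remain inhibited to the end. Any flask that takes off only after a long delay may contain adapted cells or suppressors.

Fourth, run cultures without glycerol if she has not already done so. They should fail to grow, which shows that growth depends on the intended carbon source.

Fifth, immunoblot the repressed porin culture for EccD5. Cells that had escaped repression would produce an equally convincing curve.

Sixth, verify that the strains retain the lipid PDIM, because its loss increases permeability independently of MspA.

If these checks pass, she should report that MspA restores growth on glycerol during EccD5 depletion, and give the broth recipe in her methods.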